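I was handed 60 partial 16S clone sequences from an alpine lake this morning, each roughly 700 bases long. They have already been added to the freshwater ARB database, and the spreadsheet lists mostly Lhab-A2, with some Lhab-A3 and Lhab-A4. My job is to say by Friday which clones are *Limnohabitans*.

I can't just filter on "Lhab". Lhab-A2 seems to cover two things, LimD within *Limnohabitans* and a lineage near *Polaromonas*. Both occur in mountain lakes, so the habitat won't help me.

Would a better tree settle it? Not on the same alignment, where a few shifted bases could mislead every algorithm alike. My priority is therefore to degap the references and clones and align them afresh, together, in MAFFT. I need references spanning each tribe and almost complete sequences from cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and the remaining neighbours. Leaving one out could hide a misfiled reference.

After model selection, I'll run likelihood and Bayesian trees on the old and new alignments, both untrimmed and cut to the clone region. I'll believe the realigned clades that hold at both lengths, and note where any tribe breaks apart.

Then I'll look at the probe sites, if covered. LimD should have R-BT065 and Rho-BAL47, and the *Polaromonas* side neither. Lhab-A3 lacks R-BT065 anyway, so I mustn't reject it for that. Lhab-A4 and any doubtful clones get only family and tribe.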